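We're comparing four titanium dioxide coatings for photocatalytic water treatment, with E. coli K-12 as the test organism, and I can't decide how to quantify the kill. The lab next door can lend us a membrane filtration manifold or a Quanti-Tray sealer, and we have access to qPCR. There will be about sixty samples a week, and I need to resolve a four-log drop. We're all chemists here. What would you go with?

I'd use ordinary serial dilution and plate counts, which easily resolve four logs and are cheap at sixty samples a week. Skip qPCR, because DNA from dead cells still amplifies.

- Grow K-12 overnight in LB, wash twice in saline because broth scavenges radicals, and dilute to about 10⁶ colony-forming units (CFU) per mL. An OD600 of 0.1 is roughly 10⁸ per mL.
- At each time point, make tenfold dilutions in sterile saline and spread 100 µL of three suitable dilutions on LB agar.
- Incubate at 37°C and count plates with 30 to 300 colonies at 24 hours. Recheck at 48, since injured cells grow late.
- Include illuminated uncoated controls and dark controls for each coating, and compare log survival against time over three independent runs.

A four-log drop leaves only ten colonies per 100 µL, so for late samples, spread 1 mL undiluted across three or four plates and sum the counts. For early samples, triplicate 10 µL spots let you fit several dilutions on one plate.

Borrow the manifold if you need lower starting densities or want to follow the kill below about 10 CFU/mL. Quanti-Tray is better if you'd rather avoid agar, though it costs more per sample. Ask your neighbours for an afternoon's lesson in sterile technique, too.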